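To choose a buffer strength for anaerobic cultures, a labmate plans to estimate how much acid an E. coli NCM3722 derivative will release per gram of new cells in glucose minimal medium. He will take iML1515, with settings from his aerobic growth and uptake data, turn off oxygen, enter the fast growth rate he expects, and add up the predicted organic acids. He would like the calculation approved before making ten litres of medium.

The acid estimate depends on a setting that he hasn't examined, the ATP maintenance demand. A fermenting model meets that demand by turning glucose into acids and ethanol, so too much maintenance inflates the predicted acid load.

For these strains in iML1515, the total fitted to rapid aerobic growth is approximately 70 mmol ATP/gDW/h. The anaerobic total is only around 20 and barely depends on growth rate. His fast cultures are where the two differ most.

Since labs have reached different results, one small anaerobic culture should come before the big batch. He should measure growth, glucose uptake and succinate secretion, fix growth and succinate in the oxygen-free model, and minimise glucose uptake. If that reproduces the measured uptake within error, his settings can stand for this condition.

If it doesn't, he should collect those rates at several glucose-limited growth rates and fit the growth-associated slope and non-growth-associated intercept independently. Scaling them together would leave the wrong shape. He should then recompute acid output and choose the buffer from that figure.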